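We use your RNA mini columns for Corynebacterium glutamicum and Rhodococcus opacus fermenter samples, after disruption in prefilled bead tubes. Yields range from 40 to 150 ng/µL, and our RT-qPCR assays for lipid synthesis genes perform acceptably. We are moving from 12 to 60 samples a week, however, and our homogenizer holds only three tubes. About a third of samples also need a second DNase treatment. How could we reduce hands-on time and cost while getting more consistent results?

Tackle disruption first. For R. opacus, high-dose lysozyme opens the wall without beads, so samples can run in parallel. Incubate 10 mg of wet cells in 100 µL of 40 mg/mL lysozyme for one hour at 37 °C, then add the column lysis buffer. Test C. glutamicum separately, and check that your transcripts don't shift during digestion.

Otherwise, a 24-tube homogenizer cuts twenty runs a week to three. Until you have one, snap-freeze pellets, store them at −80 °C and extract in batches. Filling screw-cap tubes with a measured scoop of bulk 0.1 mm beads also saves money.

Variable yields and DNA carryover often reflect overloading, so harvest a fixed biomass. Replace any on-column digestion with one in-solution DNase treatment for 30 minutes at 37 °C, followed by inactivation. Aim for no-RT controls at least five cycles later than samples. With lipid-rich R. opacus, avoid transferring the fat layer.

A vacuum manifold speeds up column washes, while 96-well plates or magnetic beads suit a single weekly batch better. Compare Cq values on six split samples per species before switching.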